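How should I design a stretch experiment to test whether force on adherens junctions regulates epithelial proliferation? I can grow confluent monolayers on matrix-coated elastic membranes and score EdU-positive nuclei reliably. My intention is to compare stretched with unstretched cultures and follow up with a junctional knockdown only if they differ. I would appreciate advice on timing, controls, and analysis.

A quick comparison could tell you that junctions do nothing when they are actually suppressing growth. The membrane also pulls on matrix adhesions, which can switch on focal adhesion kinase (FAK) and offset that suppression. Seeing almost no focal adhesions at rest does not exclude this, so control FAK from the outset.

1. Prepare matched static and stretched chambers for vehicle, FAK inhibitor, inhibitor plus control knockdown, and inhibitor plus α-catenin knockdown. Without the drug, knockdown may have no effect to remove.
2. Culture at confluent density for roughly 40 hours in normal-calcium medium.
3. Give both chambers their drug two hours ahead and maintain it until the end. Try 10 µM PF-573228, then titrate to the minimum that prevents stretch-induced FAK phosphorylation while cells stay attached and cycling.
4. Apply 20% uniaxial stretch for eight hours, adding 10 µM EdU at hour six.
5. Stain spare chambers for FAK phosphorylated at Tyr925 and image basally. Stretch should increase the signal unless the inhibitor is present. If nothing responds, including EdU, verify that the cells actually deform.
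6. Divide each stretched EdU-positive fraction by its static partner to get R. Compare log R between groups over four or more independent experiments.

If masking is occurring, R will be around one in vehicle, fall under inhibition, and recover when α-catenin is depleted too.

Back this up by activating RhoA in unstretched cells, making sure vinculin builds up at junctions rather than matrix adhesions. Suppression should be lost in isolated cells or at about 40 µM calcium. Partial α-catenin depletion can spare this response while eliminating the stretch response. Limit blebbistatin controls to about eight hours to avoid nuclear fragmentation.

Experience across labs is mixed, and cancellation is an interpretation based on limited evidence without direct force readings. Test it with an independent means of blocking FAK, and determine the direction yourself, since some epithelia proliferate under junctional load. You may not need the inhibitor if stretch does not activate FAK.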